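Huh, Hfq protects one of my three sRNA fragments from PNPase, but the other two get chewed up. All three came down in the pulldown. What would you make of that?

My bet is that Hfq binds all three but covers the 3′ end of only one. PNPase works inward from that end, so protection depends on where Hfq sits and how long it stays, and a pulldown tells you neither.

Compare the 3′ ends first. Hfq grips the U-rich tail after a terminator hairpin, and fragments with a missing or shortened tail can still bind internally while being degraded. Extra template-derived bases or a ribozyme's cyclic phosphate also weaken that grip. If the ends differ, remake the two with their native tails and a 3′ hydroxyl. Swapping ends with the protected fragment would be the convincing test.

If the ends look alike, run gel shifts in your digestion buffer and chase with unlabelled RNA. Fast release would mean PNPase simply waits Hfq out, so try tenfold less enzyme and sample at 1, 3, 10 and 30 minutes. No shift suggests weak binding or, if the pulldown was from lysate, recovery through a partner RNA or a longer precursor. In that case, test the full-length sRNAs.

Run each with and without Hfq, since hairpins stall PNPase on their own, and keep small products on the gel, because a short protected piece is easily mistaken for complete digestion.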